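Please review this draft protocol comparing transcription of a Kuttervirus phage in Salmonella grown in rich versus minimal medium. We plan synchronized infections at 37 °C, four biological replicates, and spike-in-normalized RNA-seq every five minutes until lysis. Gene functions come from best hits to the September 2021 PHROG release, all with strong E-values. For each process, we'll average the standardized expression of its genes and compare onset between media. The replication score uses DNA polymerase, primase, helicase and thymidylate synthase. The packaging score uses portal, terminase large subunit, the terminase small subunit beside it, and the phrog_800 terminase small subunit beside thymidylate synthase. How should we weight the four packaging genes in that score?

Our packaging score registers when transcripts from four chosen genes rise. It will move just the same if one of those genes does something unrelated to packaging, so we need to settle membership before weights. Differences in total RNA between media are addressed by the spike-ins, staggered infection by synchronization, and unequal transcript abundance by standardization. Five-minute sampling limits resolution, but it does so for every gene.

Portal, the large terminase and the small subunit beside it make a coherent set, with annotation and gene position in agreement. The fourth gene is harder to accept. Tailed phages normally encode one small terminase subunit, and we already have it in the expected place. This second candidate sits beside thymidylate synthase, among the functions we are using to score replication.

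Could the strong E-value settle it? That tells us the protein belongs to phrog_800, but says nothing about whether the family was correctly named in the 2021 release. Family labels are often transferred from a few annotated members, and small terminases are poorly conserved and easily misassigned. A wrongly labelled family would give us an equally strong hit. A real, relocated second copy is possible, but misannotation is the simpler reading, although we are inferring that from context and cannot assign the true function.

If this gene is transcribed with its neighbour, it will rise before the late packaging genes. After standardization it would supply a quarter of the score, enough to pull the apparent onset forward. That error need not cancel between media, because minimal medium may change the interval between replication and late transcription. We could then report a replication shift as a packaging shift, and all four replicates would agree. A reduced weight would only dilute the problem.

Including phrog_800 carries a substantial risk of distorting the comparison. We should give it zero weight, leave it out of both scores, and weight portal, the large terminase and its adjacent small subunit at one third each.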